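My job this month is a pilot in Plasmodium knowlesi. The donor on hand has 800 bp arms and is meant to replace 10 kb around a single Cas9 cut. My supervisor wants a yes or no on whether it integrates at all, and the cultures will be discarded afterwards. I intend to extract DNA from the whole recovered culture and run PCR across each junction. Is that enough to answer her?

When would a bulk PCR let me down? With arms 5 kb from the cut, P. knowlesi cultures come back as a mixture of edited and unedited parasites, even with 800 bp arms. A junction band looks positive whether the edited ones are common or scarce. If I had to report an efficiency, I would need a count, and if anyone wanted a knockout to study, I would need genotyped clones.

But she only wants to know whether integration happens, and no line is being kept. Detecting an edited subpopulation is exactly what this PCR can do. Cloning would add weeks without changing a positive answer.

For each junction, I'll pair a primer in the cassette with one in the genome beyond the homology arm. My negative controls will be water, parental DNA, and parental DNA mixed with donor, to catch products arising from leftover template. Bands of the expected sizes in the transfected culture, with clean controls, will mean yes. I'll run the bulk PCR as planned and report it that way.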